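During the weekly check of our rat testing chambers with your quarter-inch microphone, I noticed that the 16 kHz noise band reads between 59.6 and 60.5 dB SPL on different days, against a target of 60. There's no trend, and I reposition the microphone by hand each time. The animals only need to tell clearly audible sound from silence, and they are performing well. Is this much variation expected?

Yes, that is expected. Readings within about half a decibel of target are good for a microphone positioned by hand. At 16 kHz the wavelength is only about 2 cm, so a few millimeters or a small change in angle can account for the spread. It is far too small to affect a rat's ability to tell a clearly audible sound from silence.

Leave the speaker settings alone and carry on with the weekly log. I would investigate only if you see a sustained drift or a repeatable error of more than about 2 dB. If you ever want tighter readings, a simple holder that fixes the microphone's position and angle at rat head height will help.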